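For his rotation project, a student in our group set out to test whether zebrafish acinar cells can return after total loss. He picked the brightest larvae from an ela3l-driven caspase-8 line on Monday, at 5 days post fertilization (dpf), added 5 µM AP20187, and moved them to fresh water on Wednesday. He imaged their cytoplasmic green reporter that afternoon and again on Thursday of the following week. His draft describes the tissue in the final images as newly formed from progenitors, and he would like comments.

The dose and duration are fine, but treatment began two days too soon for this claim. Although ela3l is strongly expressed at 5 dpf, the pancreas continues its fast growth until around 7 dpf. His schedule can be expected to leave on the order of five percent of the tissue, probably because immature cells begin making the caspase after washout. That is acceptable for studying severe injury. It does not test recovery from total loss, because the leftover cells start multiplying almost at once.

Neither imaging day exposes the problem. The first includes tissue that is still being cleared, and by the second the pancreas would be near one quarter of control size with or without a remnant.

I recommend the following repeat.

1. Keep the concentration at 5 µM, but begin at 7 dpf and wash out at 9 dpf. This change matters most.
2. If our fish develop at a different pace, map the fall in proliferation with 48-hour EdU incubations in untreated siblings of several ages, and test starts before and after it. The suggested window works but is not an established optimum.
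3. Image groups at washout and on days 2, 4, 6 and 8, each following 48 hours of EdU. Report treated volume over age-matched control volume, and base any claim of total loss on days 2–4.
4. Add a nuclear reporter, because clumps of green protein resemble living cells. Verify depletion with qPCR for trypsin and ela3l.
5. Look for EdU in reporter-positive nuclei through day 4. If it is more than occasional, delay treatment further. More AP20187 cannot act where its target is absent.
6. Include carboxypeptidase A staining to reveal the few ptf1a-positive, ela3l-negative cells left in the head of the pancreas.

He should anticipate about four quiet days, then faster regrowth on days 6–8. His draft may propose those head cells as the source, while stating that permanent lineage tracing is still needed.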